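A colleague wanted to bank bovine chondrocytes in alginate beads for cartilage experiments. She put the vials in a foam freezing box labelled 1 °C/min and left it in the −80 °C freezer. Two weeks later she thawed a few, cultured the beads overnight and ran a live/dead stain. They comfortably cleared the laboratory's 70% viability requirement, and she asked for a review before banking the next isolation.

Approval should wait until the box has been measured. Containers sold for the same rate can differ about threefold in cooling time, and cells injured during freezing may stain as live for days.

She should put a logging probe rated for −80 °C in a vial holding her usual volume of freezing medium, fill the other slots as normal and seal the lid around the wire. She should then follow her entire routine about four times, recording every one to five minutes. The fall from −10 to −40 °C should take roughly half an hour. If it is much quicker, she should add insulation or change boxes and measure again.

Next, she should compare thawed pilot beads with unfrozen beads from the same batch at 24 and 96 hours. Rising death, stalled growth or much weaker secretion would reveal injury that the overnight stain missed. Total cells are a better measure than density, because gels can shrink. The evidence linking such injury to cooling rate is narrow, so this pilot should decide the matter for her chondrocytes.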